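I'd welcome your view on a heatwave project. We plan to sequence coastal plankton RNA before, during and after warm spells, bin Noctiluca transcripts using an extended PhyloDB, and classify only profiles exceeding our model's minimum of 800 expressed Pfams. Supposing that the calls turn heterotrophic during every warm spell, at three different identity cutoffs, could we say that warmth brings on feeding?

Most reviewers would ask about sparse profiles, but your completeness rule addresses that. What concerns me is that all your confirmations take place inside one method. Whatever that method contributes is reproduced each time, and so looks like a secure finding. In brain imaging, the network layer that best matches an auditory region can recur in fresh listeners and still change under another scoring metric.

Your warm spells are the fresh listeners, and PhyloDB is the metric. You could announce a temperature response that another reference wouldn't show.

For Noctiluca, the binning database can determine whether any trophic switch appears, probably because a bin captures only what resembles its reference. Rerun the same proteins against EukProt with matching settings, and treat a switch confined to one database as unresolved. Then examine each bin's pathways. Temperate Noctiluca is a known heterotroph, so distrust even agreed phototrophic calls in cool water if photosynthesis transcripts are scarce. If both checks pass, report a predicted shift associated with warmth, and measure ingestion before calling it feeding.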